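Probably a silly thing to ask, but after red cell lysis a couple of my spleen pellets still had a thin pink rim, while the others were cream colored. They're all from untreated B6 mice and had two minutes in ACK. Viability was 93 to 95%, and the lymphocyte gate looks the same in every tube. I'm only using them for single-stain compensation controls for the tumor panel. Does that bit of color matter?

No, it doesn't matter here. A thin pink rim is just a few residual red cells, which is common after two minutes in ACK. With that viability and matching lymphocyte gates, go ahead without lysing again. Gate on lymphocyte singlets as usual so that leftover red cells stay out of the negative population when you calculate compensation.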